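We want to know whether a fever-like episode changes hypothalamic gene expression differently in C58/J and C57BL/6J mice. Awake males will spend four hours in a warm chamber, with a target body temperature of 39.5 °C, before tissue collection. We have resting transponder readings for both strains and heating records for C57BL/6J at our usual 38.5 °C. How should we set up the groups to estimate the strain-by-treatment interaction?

The interaction is interpretable only if both strains reach the same body temperature, so begin with heat balance.

A mouse's temperature levels off when heat loss equals heat production. Approximately, M − E = k(Tbody − Tchamber), where M is metabolic heat, E is evaporative loss and k is thermal conductance. Therefore Tchamber = Tbody − gap, with gap = (M − E)/k.

Each term can vary with strain, and resting temperature does not reveal their values during heating. For 39.5 °C, allow a gap near 1 °C in C57BL/6J but 6 °C in C58/J, although C58/J rests cooler. A shared 38.5 °C pushes C58/J beyond 40 °C, so extra heat stress would masquerade as an interaction.

Because the terms also change with the setting, find it empirically. Pilot two or three C58/J mice at 33.5 °C, reading every five minutes. Add 0.5–1 °C only after a plateau below target, reduce the heat near 40 °C, and remove and cool any mouse at 40.5 °C or in distress. Once each holds 39–40 °C for four hours, run heated and unheated groups, giving each strain its own setting.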